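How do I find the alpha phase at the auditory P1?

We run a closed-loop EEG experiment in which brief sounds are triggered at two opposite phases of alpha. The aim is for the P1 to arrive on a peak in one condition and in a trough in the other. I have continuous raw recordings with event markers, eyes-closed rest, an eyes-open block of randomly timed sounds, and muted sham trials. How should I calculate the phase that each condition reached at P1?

Each of your trials arises as the sum of an ongoing rhythm and a response to the sound. The usual zero-phase filter and Hilbert transform blend roughly 200 ms of past and future signal. Conditions that are opposite at onset can then look nearly in phase 60 ms later, probably because the later response leaks backward. Correct onset phases do not exclude this collapse, and it does not mean your targeting failed. Use a causal estimate instead.

1. Find each person's alpha frequency f in the resting spectrum after removing the 1/f trend. Take P1 latency L, in seconds, from the random block.
2. Confirm that onset targets were (desired P1 phase − 360° × f × L) modulo 360°, with peaks at 0°.
3. Apply the endpoint-corrected Hilbert transform to raw windows ending at onset and at L. Fourier transform each window, zero the negative frequencies and double the positive ones. Multiply by the complex response of a causal band-pass filter from 0.75f to 1.25f, invert, and take the last sample's angle.
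4. Judge targeting at onset by averaging exp(i × (measured − target)) over trials, in radians. The angle is your bias and the length is your consistency. About 10° and 0.9 are achievable, though reusing the triggering algorithm flatters accuracy.
5. Report the causal P1 phases, whose means should be nearly opposite.

To check, plot both estimates over time. Look for a zero-phase amplitude dip and abrupt phase swing, most likely where the positive P1 was aimed at the trough. Then add the average random-phase response to your shams and run both pipelines. Zero-phase convergence there requires no phase reset.

Causal filters lag, so the P1 estimate mostly shows where the prestimulus rhythm was heading. It cannot prove that alpha continued undisturbed.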